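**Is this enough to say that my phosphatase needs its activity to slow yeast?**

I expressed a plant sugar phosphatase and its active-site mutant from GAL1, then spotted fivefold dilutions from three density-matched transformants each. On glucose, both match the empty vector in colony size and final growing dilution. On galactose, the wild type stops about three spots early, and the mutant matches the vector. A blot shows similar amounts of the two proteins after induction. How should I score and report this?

Most people would start by comparing wild type with mutant on galactose, and for your plates that is the right choice.

That comparison becomes misleading when an enzyme is potent enough for a mutant's leftover activity to block growth at full induction. Both rows then go blank, and the real difference may appear only on glucose, where slight promoter leak lets the wild type inhibit growth. Your mutant grows as well as the vector on galactose, so induction has not erased the contrast. Your glucose plate also shows no sign of inhibition.

Go ahead and count dilution steps on galactose. Three fivefold steps give 5^3, or 125, which is best reported as roughly a hundredfold because spots are a coarse measure. The blot rules out missing mutant protein as the reason for its healthy growth, and the matched, independent cultures make a loading accident unlikely.

Show both plates with the blot, and state that growth inhibition depends on an intact active site under these conditions. You do not need a different promoter.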